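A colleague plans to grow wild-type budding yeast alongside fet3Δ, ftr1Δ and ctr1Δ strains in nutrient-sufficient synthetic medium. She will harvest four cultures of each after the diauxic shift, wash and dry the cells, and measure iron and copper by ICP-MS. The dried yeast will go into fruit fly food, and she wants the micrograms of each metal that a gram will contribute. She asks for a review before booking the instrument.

These strains and growth conditions would call for care if she were using metal content to identify defective iron uptake. In post-diauxic cells from this kind of medium, uptake mutants can have ordinary iron and copper levels while their molybdenum rises. A search for such mutants should therefore follow up high molybdenum as well as low iron or copper.

Her question, however, is how much metal the yeast will add to the food. Measuring iron and copper answers that directly. If fet3Δ contains as much iron as wild type, then a gram of it adds as much iron to the recipe, whatever the state of its transporter. A molybdenum reading could not supply that amount.

The plan is sound. She should wash with dilute EDTA and deionized water to remove external metal, digest a weighed amount of dry cells, and run blanks and calibration standards. For each metal, the blank-corrected concentration multiplied by the digest volume and divided by the dry mass gives her answer. She can book the instrument and proceed as planned.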